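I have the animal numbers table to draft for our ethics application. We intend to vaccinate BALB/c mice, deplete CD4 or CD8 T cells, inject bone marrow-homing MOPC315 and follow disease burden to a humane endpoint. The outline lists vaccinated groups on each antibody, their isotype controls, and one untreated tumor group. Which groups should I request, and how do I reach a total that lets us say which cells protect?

First I must add unvaccinated, tumor-challenged groups on each depleting antibody and its isotype, dosed side by side on our intended schedule.

My justification is that anti-CD4 appears to reduce this myeloma's growth in vaccinated BALB/c mice. If it holds the tumor back while removing protective cells, burden could stay low and we would wrongly dismiss those cells. Our vaccinated isotype groups cannot expose that, because an isotype doesn't bind the target. The untreated group never meets the antibody at all.

Assuming one isotype matches both antibodies, I need two vaccination states times three treatments, or six groups. Separate isotypes make eight. I multiply by the group size from our power calculation.

I also need a conditional stage, triggered if an antibody slows growth in unvaccinated animals. We would isolate T cells from vaccinated donors, sort the subset out of one portion, and give each portion to separate naive recipients before challenge. Transfer isn't assured to work in this model, so I will request the main groups plus donors and recipients for a small pilot.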